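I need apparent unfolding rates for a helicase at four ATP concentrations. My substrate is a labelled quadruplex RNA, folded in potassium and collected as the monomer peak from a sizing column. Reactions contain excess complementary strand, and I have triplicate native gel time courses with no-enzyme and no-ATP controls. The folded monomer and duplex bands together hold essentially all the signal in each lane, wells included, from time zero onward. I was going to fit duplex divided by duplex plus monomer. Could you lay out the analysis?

Your proposed ratio is right for these gels. It becomes unreliable when the sample also contains intermolecular quadruplex, because that form gives the same duplex and can generate product while the monomer remains folded. Your two bands account for the lane throughout the reaction, so there is no appreciable second source. Duplex gained is monomer lost.

1. Integrate the monomer (M) and duplex (D) bands on unsaturated scans, using consistent boxes and subtracting local background.
2. Calculate F = D/(D + M) for each lane. Because both measurements come from the same lane, modest loading differences cancel.
3. Plot F against time at each ATP concentration, alongside the controls. The no-enzyme curve shows capture by the complementary strand alone, and the no-ATP curve shows any additional effect of the protein without nucleotide.
4. Fit each replicate to F(t) = F(0) + A·(1 − exp(−kt)). Let the amplitude A vary, since the reaction may not go to completion.
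5. Inspect the residuals and the time coverage. If a reaction is nearly finished at the first sample, collect earlier points. If it never approaches a plateau, extend it, because rate and amplitude will otherwise be hard to separate.
6. Report the mean k and amplitude at each ATP concentration, with their spread across replicates. Show the controls too, and attribute unfolding to ATP-driven activity only where it exceeds them.
7. Plot k against ATP concentration to show the dependence you set out to measure.

Keep calling these apparent rates, since the gel records only RNA that stays open long enough to be captured. State the temperature and the potassium, enzyme and complementary strand concentrations so that others can compare conditions. You can go ahead with the scans you have.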